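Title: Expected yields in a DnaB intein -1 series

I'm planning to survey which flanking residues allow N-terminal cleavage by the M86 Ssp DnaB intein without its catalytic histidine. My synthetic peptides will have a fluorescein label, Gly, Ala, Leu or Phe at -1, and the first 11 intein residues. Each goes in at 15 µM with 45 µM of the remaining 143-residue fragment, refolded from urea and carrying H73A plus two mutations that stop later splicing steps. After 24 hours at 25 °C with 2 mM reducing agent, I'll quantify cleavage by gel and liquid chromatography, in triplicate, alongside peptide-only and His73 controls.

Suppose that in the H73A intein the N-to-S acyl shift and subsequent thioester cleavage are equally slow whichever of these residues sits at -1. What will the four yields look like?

Equal chemistry gives equal yields only if each peptide spends a similar time in an active complex, so the first question is whether the -1 residue could alter assembly. All four share the 11 intein residues that provide most of the binding, and at least 30 µM of the large fragment remains in excess. With a dissociation constant of roughly 1 µM or below, about 97% or more of the peptide is bound, and even fivefold weaker binding leaves around 87%. Halving a yield would take a constant near 40 µM, or assembly lasting many hours. Neither is likely from changing one flanking residue.

Incomplete refolding would reduce the active fragment concentration, but a shared preparation affects all four alike, and the threefold excess provides a cushion. Measurement errors cancel less automatically, because the small Leu and Phe products may be recovered differently from the Gly product, especially from a gel. Chromatography with the common fluorescein label should keep that bias small, and summing substrate and product would reveal losses.

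You should therefore see four similar yields, within experimental scatter, with no systematic trend from Gly to Phe. Their common level depends on how slow the reaction is: an overall rate of 0.01 per hour, for example, would give roughly 20% at 24 hours. Expect the peptide-only controls to stay near zero and the His73 controls generally to cleave further. A severalfold spread among the H73A reactions would be evidence against your equal-rate supposition.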